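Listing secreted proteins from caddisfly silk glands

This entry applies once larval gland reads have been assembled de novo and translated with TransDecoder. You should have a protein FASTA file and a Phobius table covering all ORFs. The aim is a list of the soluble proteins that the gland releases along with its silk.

1. Set aside proteins showing an N-terminal helix without a signal peptide. TransDecoder may have started them prematurely, making a signal peptide look membrane-spanning.
2. Shorten each to begin at the nearest methionine before the helix, because this removes the suspect extension while preserving the hydrophobic core. Log those lacking one as unresolved.
3. Repeat Phobius, accepting and flagging only starts that yield a signal peptide, since other trims have no support.
4. Combine these with the initial positives before dropping helix-bearing proteins, because filtering earlier loses secreted ones.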